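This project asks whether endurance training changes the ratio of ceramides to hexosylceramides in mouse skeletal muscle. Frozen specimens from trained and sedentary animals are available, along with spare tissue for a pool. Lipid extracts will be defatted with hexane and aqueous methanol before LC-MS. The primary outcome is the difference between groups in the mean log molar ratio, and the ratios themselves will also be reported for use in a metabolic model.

**Preparation.** Dried extract from about 3 mg of muscle will be partitioned once between 2 mL of hexane and 1 mL of methanol containing 2% water. This removes most triglycerides and cholesteryl esters. We will avoid 95% methanol because it lowers ceramide signal by more than half relative to anhydrous methanol, against about a quarter at 2% water, with no evident chain-length trend. Hexosylceramides stay in methanol, so the loss does not cancel within the ratio.

**Quantification.** Labeled standards for both classes will be added before extraction. Each amount will equal the analyte-to-standard area ratio multiplied by the standard amount, adjusted for response. Only these amounts will enter the log ratios. Standards cannot rescue undetectable peaks, so both groups will share one accurately prepared solvent batch.

**Validation.** Because these losses are not established for muscle, pooled extract will first be partitioned in triplicate at 0%, 2% and 5% water. We will measure both layers, confirm that standards track endogenous lipids, and adopt the least water giving adequate fat removal.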